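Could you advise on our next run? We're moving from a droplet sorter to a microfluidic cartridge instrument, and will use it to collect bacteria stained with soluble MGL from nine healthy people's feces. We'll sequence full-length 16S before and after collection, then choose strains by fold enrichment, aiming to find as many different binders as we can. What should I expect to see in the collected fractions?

Alongside familiar gut taxa, you may see recurring variants undetected before collection. Even those resembling contaminants can match specific MGL binders, so choosing by enrichment alone loses leads.

List them without scores, since they lack denominators. Sequence equal events from both gates, favoring variants concentrated among positives, and run a processed blank to flag outside sources. Then stain pure cultures of every matching species in calcium buffer, requiring separate inhibition by 100 mM GalNAc and 10 mM EGTA. Passing establishes binding as grown, not presence in your sort or donors. Keep every strain that passes.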